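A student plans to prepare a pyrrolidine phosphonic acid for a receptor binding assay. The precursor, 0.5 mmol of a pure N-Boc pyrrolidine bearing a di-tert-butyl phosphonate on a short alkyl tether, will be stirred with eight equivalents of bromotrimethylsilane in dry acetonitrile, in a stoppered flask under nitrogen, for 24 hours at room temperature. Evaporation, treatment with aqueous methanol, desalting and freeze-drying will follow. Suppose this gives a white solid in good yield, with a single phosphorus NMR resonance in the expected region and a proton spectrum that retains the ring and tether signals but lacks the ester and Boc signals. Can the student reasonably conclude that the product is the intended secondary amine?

Bromotrimethylsilane readily cleaves tert-butyl phosphonate esters, and eight equivalents over 24 hours, together with the HBr generated, should remove the Boc group too. The missing ester and Boc signals fit that, and the single phosphorus resonance argues against partial cleavage. Phosphorus says little about substitution at nitrogen, though, so the question is whether the liberated amine could have reacted further.

The stoppered flask retains tert-butyl bromide and isobutene, which makes tert-butylation worth considering. Direct N-alkylation is unfavourable, but a tert-butyl cation can be captured by acetonitrile, and the resulting nitrilium ion could convert the amine into an N-tert-butyl acetamidine. Either product would keep the ring, the tether and a similar phosphorus shift. However, the amine should be largely protonated in this mixture, and both products would show a nine-proton singlet in the same region as the ester and Boc signals, which you say have gone.

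Addition to acid-activated acetonitrile could instead give an acetamidine with no tert-butyl group. That also needs free amine, and it would add a conspicuous three-proton singlet around 2.2–2.4 ppm. I take your description to mean that the ring and tether account for the spectrum, in which case this is excluded as well. Silyl groups on nitrogen or oxygen would not survive aqueous methanol, and a carbamic acid would lose carbon dioxide, so neither offers a hidden way for the nitrogen to remain blocked.

The spectra do not establish whether the solid is the zwitterion or retains some hydrobromide or water. That bears on the formula weight used for assay solutions, but it does not change the compound present in buffer.

With a pure precursor and the plausible side products all visible by proton NMR, the risk of a wrong assignment is small. The student can reasonably conclude that this is the intended secondary amine and proceed as usual.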